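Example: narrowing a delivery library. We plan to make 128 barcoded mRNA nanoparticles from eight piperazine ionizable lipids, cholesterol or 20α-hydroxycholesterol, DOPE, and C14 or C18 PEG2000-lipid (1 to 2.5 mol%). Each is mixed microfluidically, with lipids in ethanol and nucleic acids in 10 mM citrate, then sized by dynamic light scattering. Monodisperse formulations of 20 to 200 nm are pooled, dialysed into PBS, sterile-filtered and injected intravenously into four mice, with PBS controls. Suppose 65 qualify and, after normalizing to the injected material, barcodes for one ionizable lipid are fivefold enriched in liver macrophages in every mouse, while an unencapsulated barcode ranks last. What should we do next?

The enrichment appears in all four mice, is corrected for the amount injected, and follows one ionizable lipid across its formulations. The naked barcode ranking last supports the view that particles are responsible for getting the DNA into the cells.

The particles were sized before pooling, so could they have aggregated afterwards, giving clumps that macrophages readily engulf? They all carry a PEG coat, and they are similarly positive in citrate and close to neutral in PBS, so there are no oppositely charged partners to draw together. Large aggregates would be removed by sterile filtration, and any resulting losses are covered by normalizing to the injected material. Indiscriminate clumping would also make different barcodes travel together, blurring their differences. Aggregation is therefore a poor explanation for a reproducible fivefold preference for one lipid, and the ranking can be used as it stands.

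The screen has identified a lead lipid, and the next question is how much protein its particles produce, since barcode counts measure arrival in the cell. We should compare that lipid's formulations to choose the best sterol, PEG-lipid and molar ratio, then make the top two or three individually with a reporter mRNA. After the usual size and encapsulation checks, we should inject each into its own group of mice, alongside a benchmark particle and PBS, and measure reporter expression in liver macrophages, hepatocytes and endothelial cells.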